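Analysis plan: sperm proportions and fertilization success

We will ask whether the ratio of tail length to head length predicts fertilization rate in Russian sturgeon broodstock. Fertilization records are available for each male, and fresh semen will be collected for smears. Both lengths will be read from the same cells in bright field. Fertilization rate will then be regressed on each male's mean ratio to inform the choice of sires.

The ratio requires an undistorted head and a fully visible tail. Diff-Quik and plain eosin are excluded because they swell heads, in Diff-Quik's case despite fixation, and shorter staining sacrifices visibility. Uniform processing would leave that bias in place.

Smears will receive Spermac: 5 minutes of fixation, 15 minutes of drying at 37 °C, and 1 minute each in A, B and C, with tap water washes after each. Because validation is limited, pilot slides must show slender heads about 8 µm long and tails a little over 50 µm before we calculate ratios.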